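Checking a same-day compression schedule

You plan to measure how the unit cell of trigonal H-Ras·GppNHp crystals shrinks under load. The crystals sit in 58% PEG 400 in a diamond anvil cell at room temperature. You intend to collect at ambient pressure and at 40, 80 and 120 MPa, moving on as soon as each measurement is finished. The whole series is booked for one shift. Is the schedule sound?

Yes. The trouble that can spoil a same-day series with these crystals arises at higher pressure. In concentrated PEG, they lose diffraction when compressed continuously past 300 MPa. Work above that point calls for an overnight hold at about 200 MPa, after which good diffraction is attainable at 500 MPa and beyond.

Your highest point is 120 MPa. That is well below the failure pressure, and below even the pressure at which the hold would take place. The crystal never approaches the transition, so there is no reason to spend a night preparing it to cross.

Load the crystal and record the ambient data. Raise the pressure to each setting, let the reading settle, and check that the spots are sharp and the cell dimensions steady before collecting. If the pattern weakens, look into the usual causes, such as radiation damage or a crystal pinched between the anvils.

Keep the single shift and compress in the ordinary way.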